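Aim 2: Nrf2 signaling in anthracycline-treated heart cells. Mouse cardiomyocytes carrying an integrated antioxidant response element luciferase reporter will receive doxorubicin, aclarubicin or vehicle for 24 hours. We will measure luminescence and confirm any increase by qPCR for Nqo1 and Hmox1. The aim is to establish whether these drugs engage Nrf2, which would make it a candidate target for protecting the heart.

The primary comparison will be between matched wild-type and Nrf2-knockout cardiomyocytes, with sulforaphane as the Nrf2-dependent control. In human cells, both drugs can activate an integrated p53 reporter without p53, conceivably through direct transcriptional effects of nucleosome loss. Not all laboratories see the same thing, and we will test whether our Nrf2 readouts are similarly affected, in which case their agreement would mislead. Absolute and fold increases will be reported by genotype across closely spaced doses. We will attribute to Nrf2 responses that knockout abolishes, and report persisting induction as an Nrf2-independent component.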